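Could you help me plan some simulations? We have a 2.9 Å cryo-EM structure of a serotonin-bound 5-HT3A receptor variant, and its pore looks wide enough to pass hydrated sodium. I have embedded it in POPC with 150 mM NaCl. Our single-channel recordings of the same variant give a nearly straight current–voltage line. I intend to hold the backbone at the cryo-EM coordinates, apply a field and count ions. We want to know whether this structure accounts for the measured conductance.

Let the receptor relax for about a microsecond without backbone restraints or voltage, then restrain it to relaxed, still-open snapshots for the current measurements.

Ions may reach the pore mainly through lateral fenestrations between the extracellular subunits. If your model is too compact there, holding it fixed starves the pore, giving severalfold too little inward current and false rectification. Loosening can take over half a microsecond, so routine equilibration is too short.

1. Hold the backbone at 5 kcal/mol/Å² for 5 ns, release it over 20 ns, and equilibrate freely for 25 ns.
2. Run about four free 1 µs replicates, keeping serotonin bound with distance restraints near 0.25 kcal/mol/Å².
3. Follow each domain's RMSD, pore hydration, and the pore, apical and fenestration radii. Discard everything before they plateau.
4. Before seeing any currents, choose at least two later frames with hydrated pores and representative fenestrations.
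5. Restrain each backbone to its own frame at 5 kcal/mol/Å² so that voltage cannot distort it. Include the cryo-EM model as a control.
6. Apply 0, ±100 and ±250 mV through E = V/Lz, where Lz is the box height. Run at least three 150 ns replicates per voltage, extending them if crossings are scarce.
7. Divide net transferred charge by time. Fit inward and outward slopes separately, and compare both, and their ratio, with your recordings.

If unexpected rectification remains, classify ion routes as lateral or apical, and look for ions that reach the vestibule but return through the pore. Then simulate the transmembrane domain alone. It overestimates conductance, but loss of rectification implicates the removed domains. Mutating charged residues along the suspected route provides an experimental check.

Expect partial improvement, as outward conductance may overshoot. The remedy has had little testing, so your control matters. Collapsed frames are unusable. If none stay open, restraining only the pore during relaxation is a reasonable but untested fallback.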